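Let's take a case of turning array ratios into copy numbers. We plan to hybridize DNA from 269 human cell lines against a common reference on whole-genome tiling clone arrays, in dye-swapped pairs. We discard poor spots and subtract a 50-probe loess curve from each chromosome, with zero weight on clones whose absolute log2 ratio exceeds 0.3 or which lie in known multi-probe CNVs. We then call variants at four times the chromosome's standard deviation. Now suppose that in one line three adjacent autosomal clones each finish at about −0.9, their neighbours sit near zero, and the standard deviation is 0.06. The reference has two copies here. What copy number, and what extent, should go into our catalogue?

I start by undoing the logarithm: −0.9 is a ratio of 0.54, or about 1.07 copies against a two-copy reference. Now I follow the DNA to see whether anything could make that misleading.

Extraction averages over the culture, so a loss in about 93% of cells would look like this, and I cannot tell whether it was inherited or arose in the line. Labelling could favour one dye, but the swap largely cancels that. During hybridization, fragments can bind related sequences on other spots, and residual repeats and background add signal to both channels, pulling losses towards zero. Could zero copies be masquerading as one? All three clones would need to retain about 54% of their signal through cross-hybridization or partial overlap. A segmental duplication could do that, but nothing here points to one. A one-copy loss needs only about 7% nonspecific signal, which is ordinary.

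Discarding poor spots could leave gaps at the boundaries, but these three survived and their neighbours read normally. Next, could the loess curve absorb part of the deletion? Clones near −0.9 are far beyond the 0.3 cutoff and get zero weight, so the surrounding normal clones set the baseline and the dip survives subtraction. Even weighted, three clones in a 50-probe window would shift it only modestly. Finally, the calling threshold is 0.24, and each clone lies fifteen standard deviations from zero, so none is lost there.

I would catalogue one copy, a heterozygous deletion in this line, spanning the three clones. I would record the interval from the first clone's start to the third clone's end as the approximate extent, typically a few hundred kilobases on such arrays, with breakpoints uncertain at clone resolution and the normal flanking clones marking the outer limits.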